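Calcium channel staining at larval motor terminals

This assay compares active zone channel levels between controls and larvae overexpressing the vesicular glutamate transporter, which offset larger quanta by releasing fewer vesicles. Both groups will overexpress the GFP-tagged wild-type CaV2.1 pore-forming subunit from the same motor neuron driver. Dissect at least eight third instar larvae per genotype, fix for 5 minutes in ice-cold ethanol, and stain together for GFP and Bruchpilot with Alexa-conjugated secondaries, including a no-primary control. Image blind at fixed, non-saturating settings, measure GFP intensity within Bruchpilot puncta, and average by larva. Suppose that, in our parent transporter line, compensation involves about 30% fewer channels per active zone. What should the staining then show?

I picture a motor neuron spending days releasing oversized quanta while making extra tagged channel. Could that supply override its compensation? It would have to force more channels into active zones, but entry there is limited by scaffolds and auxiliary subunits. Tagged subunits should mostly compete with native ones for those places and obey the same regulation, so I expect the reduction to persist. Recording quantal content in the tagged lines would confirm it.

The neuron also shares its driver between two transgenes in the transporter group. That could lower tagged channel production, but the driver would have to be strongly limiting to mimic a 30% loss where subunits are already in surplus, which seems unlikely.

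During dissection, the terminal spends minutes in saline, little time to undo a state built over days. Cold ethanol then halts trafficking and precipitates the channels in place. Any loss of GFP's own fluorescence is unimportant because antibodies provide the signal.

I therefore expect GFP intensity within Bruchpilot puncta to be roughly 70% of control after background subtraction, with dimmer channel puncta at active zones that are still present.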